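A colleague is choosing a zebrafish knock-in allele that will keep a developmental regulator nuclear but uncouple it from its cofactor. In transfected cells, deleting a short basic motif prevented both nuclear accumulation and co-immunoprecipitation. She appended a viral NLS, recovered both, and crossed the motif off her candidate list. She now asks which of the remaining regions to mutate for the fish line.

Crossing off the motif could discard the very allele she wants. The appended NLS may substitute for it in binding, even from a distance, so rescue cannot exclude it. Before choosing other regions, she should locate position three of its classical four-residue core, where importin is least demanding, and make alanine and milder substitutions without an appended signal. She should image them and compare co-IPs against wild type and the deletion. A nuclear mutant that loses the cofactor becomes a candidate to validate in fish. Continued association leaves the motif's role undecided.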